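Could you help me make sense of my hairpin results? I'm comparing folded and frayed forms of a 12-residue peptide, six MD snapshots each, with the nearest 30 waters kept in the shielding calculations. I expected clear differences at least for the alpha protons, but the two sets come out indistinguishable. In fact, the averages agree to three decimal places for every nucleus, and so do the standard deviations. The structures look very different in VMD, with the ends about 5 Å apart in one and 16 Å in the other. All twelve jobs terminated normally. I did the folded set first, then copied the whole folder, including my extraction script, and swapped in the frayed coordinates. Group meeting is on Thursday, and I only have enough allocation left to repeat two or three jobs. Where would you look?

Look at the copied extraction script first. My bet is that it still points to the folded folder. Agreement to three decimals, including standard deviations, means you've almost certainly analysed the same data twice, and your frayed results may be sitting there intact.

Open one raw output from each set and compare the shielding of the same alpha proton. If they differ, fix the script's path, move aside any copied summary files, and extract again. That costs no allocation.

If they match, measure the end-to-end distance from the coordinates printed in the supposedly frayed output, and check its internal run date. The original date means it's a copied output, so search scratch and the folded folder for the real results. A new date with folded geometry means the input still used the old coordinates, or the submission script changed into the old directory. Check all six, and back up both folders first.

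If the frayed structures never ran, spend your remaining jobs on two or three well-separated frayed snapshots in a clean folder, checking the first before submitting the others. On Thursday, show them as preliminary individual points against the folded mean and spread. You'd expect most strand alpha protons to move upfield towards random coil on fraying, often by a few tenths of a ppm.

If the corrected sets overlap, six snapshots may be too few to average out the different water arrangements. Continuum solvent alone can reduce that scatter, though not in every system, so when you have more allocation, rerun both sets that way and check whether they separate better.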